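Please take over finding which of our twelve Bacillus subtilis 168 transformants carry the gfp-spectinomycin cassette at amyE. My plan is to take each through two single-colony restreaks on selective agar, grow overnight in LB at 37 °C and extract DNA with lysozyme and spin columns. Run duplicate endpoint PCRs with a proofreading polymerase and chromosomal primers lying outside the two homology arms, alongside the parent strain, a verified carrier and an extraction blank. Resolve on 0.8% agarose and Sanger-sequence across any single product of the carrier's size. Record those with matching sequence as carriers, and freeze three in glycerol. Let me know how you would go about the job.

What we need to distinguish is a clean double crossover at amyE from a single crossover, an insertion elsewhere or a spontaneous spectinomycin-resistant mutant. All can grow on the selective plate, so the PCR has to separate them.

Primers outside both homology arms do that. An untouched locus gives the short parental product, whatever the source of resistance, while a replacement gives the carrier-sized product. If the donor was a plasmid, a single crossover puts the whole vector between the primers, giving a much longer product or none. Neither outcome would be scored as a carrier.

We might worry that the cassette makes the product too long to amplify reliably, but the verified carrier tests that under the same conditions. A failed extraction would leave an empty lane, which we would treat as unresolved. Mixed colonies are unlikely after two selective restreaks, and the shorter parental product tends to amplify preferentially, so an appreciable mixture should reveal itself. Overnight growth without antibiotic is also little threat, since a double crossover leaves no flanking duplication through which the cassette could readily loop out.

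Could leftover donor DNA fool us? An ordinary integration construct lacks the outside primer sites, and the parent and extraction blank should expose general contamination with carrier DNA. Sequencing then confirms that a band of the right size has the right contents, although spanning it will naturally take several reads. A starch plate would only report loss of amylase, and fluorescence depends on expression, so neither is needed to establish where the cassette sits.

I am confident that the risk of a false assignment is low, and we should go ahead as planned. We would record transformants with a single carrier-sized product and matching sequence as carriers, then freeze three in glycerol.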